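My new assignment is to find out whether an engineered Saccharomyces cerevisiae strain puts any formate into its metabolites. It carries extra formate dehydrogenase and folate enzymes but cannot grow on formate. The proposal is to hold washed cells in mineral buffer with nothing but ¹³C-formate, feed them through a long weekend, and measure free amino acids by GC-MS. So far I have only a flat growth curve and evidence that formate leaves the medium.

What will power these cells all weekend? They get a single NADH from each formate they oxidise, and they must spend ATP and reducing power to assimilate any. If they starve, incorporation stops while breakdown of unlabelled cell material keeps supplying the free pools. Enrichment could rise and then sink however faithfully I feed, and I might dismiss a working strain. Methionine may stay labelled, but I don't want the verdict to hang on one compound.

So the main harvest belongs at about 24 hours, during active consumption. That figure is a thinly supported guide from Komagataella, and starvation is only the likely explanation. I need to check the timing in this species.

First, I'll prepare replicate tracer suspensions and unlabelled-formate partners, with enough for samples at 2, 24 and 72 hours. The earliest should reveal entry points, and the last will measure any loss.

Second, I'll assay formate whenever I top up to 30 mM, every 5 to 12 hours. My rate is (previous post-feed concentration − current concentration) / (hours elapsed × cell density). A sharp fall brings the main harvest forward to that moment.

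Third, each sample goes into 60% methanol at about −27 °C, quickly onto a filter, and then into hot 75% ethanol.

Fourth, I'll correct areas for natural isotopes outside the metabolite's own carbons, normalise them to their sum, and calculate how far M+0 lies below the control. A fragment qualifies only if its control agrees with theory within 5%, and the drop must exceed both that measured error and replicate variation.

Finally, I'll read serine and methionine before the others. I want to see label in fragments that lack the carboxyl carbon, because refixed ¹³CO₂ could explain label found only there.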